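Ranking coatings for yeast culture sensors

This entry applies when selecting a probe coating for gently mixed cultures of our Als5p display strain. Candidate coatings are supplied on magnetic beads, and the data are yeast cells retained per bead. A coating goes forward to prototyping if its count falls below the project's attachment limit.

1. Grow the strain in buffered medium and test coatings in that same medium. This avoids pelleting, which activates Als5p and can almost double binding even with gentle resuspension. Washed cells could make a suitable coating fail.
2. Check density on a throwaway sample, then swirl and slowly dispense 1 mL of culture per tube. The tested cells must escape both centrifuge and vortexer.
3. Add one bead per ten cells and hold shaking at about 170 rpm for a set time within ten minutes, because longer mixing also activates cells.
4. Collect the beads magnetically, wash once gently, and treat with 1 M NaOH for twenty minutes to free the cells. Read the bead-free OD600 against your calibration.
5. Include spun and resuspended cells, in triplicate from at least two cultures. The inflation may differ among coatings, so a borrowed correction factor is unsafe.
6. Judge coatings on unspun counts. Allow a buffer transfer only after a mock transfer in culture medium reproduces those counts, which shows that its handling is harmless.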